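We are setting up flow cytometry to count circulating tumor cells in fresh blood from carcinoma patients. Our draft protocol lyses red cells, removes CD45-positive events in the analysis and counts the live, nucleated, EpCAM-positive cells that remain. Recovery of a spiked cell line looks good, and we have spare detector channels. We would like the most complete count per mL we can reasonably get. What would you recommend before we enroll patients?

Change the exclusion gate first. Some patient tumor cells carry CD45, possibly acquired from leukocyte vesicles. Ordinary spiked cells start without it, so their recovery hides this loss.

Combine CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel, leaving out tumor-expressed markers. Give CD45 another channel. Gate live, nucleated singlets with generous scatter, and define EpCAM positivity using healthy blood and fluorescence-minus-one controls.

Keep all lineage-negative, EpCAM-positive cells, using CD45 only to label two subsets. Collect lineage-positive, EpCAM-positive events separately, because tumor cells can also bear CD3, CD14 or CD16. Image these, and ideally profile their copy number, before accepting or rejecting them. Check CD45-positive candidates for doublets too, since their purity is not established.

Add both lineage-negative subsets to the verified lineage-positive cells and divide by the mL of blood. Report each subset alongside its background in an equal volume of healthy blood. Avoid a fixed correction factor, because patients differ, and do not apply conventional prognostic cutoffs to the total.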